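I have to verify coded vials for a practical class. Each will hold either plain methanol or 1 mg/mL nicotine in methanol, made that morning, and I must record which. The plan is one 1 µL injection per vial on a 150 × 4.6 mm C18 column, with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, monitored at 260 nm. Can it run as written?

Oxidation in storage is the usual concern, but these solutions will be only hours old.

More interesting is the strong solvent entering a separation that leans on very little counterion. For reasons still unknown, that combination can warp peaks unpredictably even at minute volumes. Methanolic nicotine does so at just this volume and salt level, so I may well see shoulders that change from vial to vial.

To mislead me, though, the distortion would have to touch something I am using, such as a width, a precise area or a count of components. I need only distinguish plenty of nicotine from none. A misshapen peak still gives a large absorbance after the solvent front, and plain methanol cannot supply one.

I will run the plan unchanged, and score each vial by whether that large retained signal is present.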